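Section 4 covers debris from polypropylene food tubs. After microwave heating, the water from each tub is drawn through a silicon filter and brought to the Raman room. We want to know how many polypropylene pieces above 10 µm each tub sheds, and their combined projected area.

1. Size well-separated pieces from a darkfield photograph. Quick mapping with clustering drops faint spectra, particularly at rims, and can read roughly twofold low in number and threefold in area.
2. Check the automatic outlines against manual tracings, because they determine every size.
3. Library-match one 20 s spectrum from each piece's middle, because appearance cannot establish composition.
4. Total the number and photographed area of polypropylene matches only, to exclude other debris.
5. Map one field too and compare the totals, since other groups report mixed results.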